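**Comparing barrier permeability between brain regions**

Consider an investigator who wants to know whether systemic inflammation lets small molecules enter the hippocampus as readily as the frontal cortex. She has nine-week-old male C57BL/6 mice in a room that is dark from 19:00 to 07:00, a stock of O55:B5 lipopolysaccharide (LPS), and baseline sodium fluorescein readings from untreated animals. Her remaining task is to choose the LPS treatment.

A modest dose given twice is a better starting point than a large dose given once. With a single evening injection, the effective and lethal ranges may overlap. Expect little extra fluorescein entry at 3 mg/kg, and some leak accompanied by deaths at 5 mg/kg.

The investigator should therefore inject 2 mg/kg intraperitoneally at 20:00 on Monday and again on Tuesday, using Monday's weights and monitoring humane endpoints. Controls receive vehicle. She should work under red light and keep to the hour, since morning dosing produces little leak in either region.

At 20:00 on Wednesday, each mouse receives 100 µL of 100 mg/mL fluorescein subcutaneously. Forty-five minutes later, it is anesthetized, bled and perfused. Each region is extracted separately, and readings are corrected for dilution:

Uptake (µL/g) = fluorescein per gram of tissue ÷ fluorescein per microliter of serum.

Support for this regimen is narrow, and not every laboratory sees the same effect. Before comparing regions, she should establish in a few mice that treated animals survive and exceed control uptake.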